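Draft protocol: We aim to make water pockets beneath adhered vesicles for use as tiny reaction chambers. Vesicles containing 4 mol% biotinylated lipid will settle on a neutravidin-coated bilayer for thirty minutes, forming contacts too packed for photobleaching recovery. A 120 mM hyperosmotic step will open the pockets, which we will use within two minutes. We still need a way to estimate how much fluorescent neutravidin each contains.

Comments: The layer is characterised at rest but used under force. Leave a working condition out of a test, and any response to it stays invisible. Calmodulin-based calcium sensors can look alike in magnesium-free buffer, for example, yet differ greatly in cells, where magnesium brightens their baselines unequally.

Here the omitted condition is the pocket's pull on the bonds. Multiplying resting density by pocket area would greatly overestimate the protein enclosed. Stretching moves bonds that diffusion cannot, sweeping them out intact, so expect essentially linker-free chambers. Dense packing makes these smaller and more peripheral without keeping protein inside. Measure the contents directly:

1. Record lipid and neutravidin separately, before the step and from its first seconds.
2. Locate pockets by their membrane domes, searching near the patch edge.
3. Measure background-subtracted neutravidin signal within each, expecting nearly zero.
4. Sum that signal over the adhered area. A constant total, allowing for bleaching, supports displacement into the remaining contact.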